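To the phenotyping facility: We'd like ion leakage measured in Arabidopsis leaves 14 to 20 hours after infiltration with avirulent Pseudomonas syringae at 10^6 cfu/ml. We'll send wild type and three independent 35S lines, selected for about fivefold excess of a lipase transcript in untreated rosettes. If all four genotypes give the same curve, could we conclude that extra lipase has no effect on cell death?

Reply: An unlucky insertion site is an unlikely explanation with three independent lines. We would look harder at the gap between where the genotypes are shown to differ and where that difference is tested. A challenge can change either side of a comparison, and if the two sides meet, equal outcomes say nothing. Here your evidence of excess comes from untreated rosettes, while leakage comes from infected leaves. Should the excess vanish there, you could discard a real regulator of cell death.

That can happen in two ways. Infection may induce the native gene enough to cancel a fivefold transcript lead, and 35S output may itself decline within a day. Evidence for a decline is thin, and other labs see steady or increased output, for reasons unknown, so your lines need testing.

Please send enough plants for an untreated baseline and time-matched mocks. We'll reserve infiltrated tissue at each leakage reading, including 14 and 20 hours. Measure total lipase transcript and protein, native plus transgenic, against references demonstrated to withstand infection. Comparing each infected line with its mock will show any shift. Report that extra lipase has no detectable effect only for times when the infected lines contain more of the protein than infected wild type.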